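What does leaving out an antibody control for? Less than one might hope. Mast cells in mouse marrow cultures bind antibodies regardless of specificity, so against a tube lacking the antibody they seem to carry markers that they don't have. An irrelevant antibody exposes the error. Whenever a control omits a whole agent, the effects of its mere presence pass for specific ones.

**Exercise.**

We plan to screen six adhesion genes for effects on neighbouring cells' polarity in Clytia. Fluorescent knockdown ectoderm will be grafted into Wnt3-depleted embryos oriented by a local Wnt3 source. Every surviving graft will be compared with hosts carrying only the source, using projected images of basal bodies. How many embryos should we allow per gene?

**Solution.** No number will suffice yet. The graft, like the antibody, is missing entirely from the control, and it has its own effect. Incompletely integrated tissue can become an aboral pole and turn distant cells, probably through strain or altered adhesion. Irrelevant genes could become hits.

Budget for equally numerous control grafts. Before viewing polarity, image actin in three dimensions, and set aside grafts that protrude, form rosettes or are ringed by elongated cells. Graft far from the Wnt3 source, which masks the reversal that core polarity knockdowns cause on their aboral side alone. Then estimate the flush fraction in a pilot, and divide the number of usable embryos you need by it.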